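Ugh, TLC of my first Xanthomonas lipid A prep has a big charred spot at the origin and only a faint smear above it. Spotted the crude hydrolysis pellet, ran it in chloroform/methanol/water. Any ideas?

That origin spot is most likely uncleaved LPS or polysaccharide carried down with the crude pellet, possibly including xanthan. Both char well and stay put in that solvent. The faint smear may be your lipid A, streaking because of salt, acid or overloading.

Clean it up first. Suspend the pellet in 0.9 mL water, add 1 mL each of chloroform and methanol, vortex and spin. Collect the lower phase without the interface, wash it with fresh upper phase, and dry it. Redissolve in chloroform/methanol (4:1) and spot roughly 5 and 20 µg beside a lipid A standard. Try chloroform/pyridine/88% formic acid/water (50:50:16:5) in a saturated tank in the hood, since phosphorylated lipid A often runs poorly in neutral solvent.

If you get distinct spots and a reasonable yield, you're sorted. If there's very little, run the saved interface and upper phase on a silver-stained gel beside your starting LPS. That check is worthwhile for any new strain, since cleavage can vary within a species. Surviving LPS bands mean it needs another hour or two in 1 to 2% acetic acid at a true 100 °C. For stubborn material, use 10 mM sodium acetate, pH 4.5, with 1% SDS, then dry it and wash with acidified ethanol. Failing that, try acetic acid and SDS at 2% each, then 4%, sampling hourly for up to four hours until the bands clear. Stronger acid can damage lipid A, so confirm the product by a second hydrolysis method.

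If even the starting LPS stains weakly and was gummy, suspect xanthan. Next time, grow with little sugar and wash the cells several times in saline before extracting.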